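It is tempting to call a fungal gene unimportant when shutting it down changes little. But the strain engineered to allow that shutdown may already be impaired, which only comparison with its unmodified parent will reveal.

RNA splicing assays invite a similar mistake. A test sequence that matches the standard neutral insert seems inactive, yet both may be suppressing a splice site, the standard through an unnoticed motif. Each experiment starts from a reference that has already moved.

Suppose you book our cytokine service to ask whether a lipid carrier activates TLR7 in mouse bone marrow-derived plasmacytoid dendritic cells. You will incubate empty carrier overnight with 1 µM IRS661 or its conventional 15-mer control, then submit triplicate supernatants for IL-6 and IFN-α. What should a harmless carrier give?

You might predict two blanks, but your reference contains an additive that could shift it, just as the engineering shifts the fungus and the insert shifts splicing. Here the shift can invent an effect. Although evidence is limited, the 15-mer at 1 µM can induce both cytokines without agonist. Lower values with IRS661 would then falsely implicate your carrier. Checking agonist-driven IFN-α won't warn you, since it barely changes even when the oligo increases polyU-driven IL-6.

We recommend an equimolar, fully phosphorothioated 20-mer scramble of IRS661. Send us vehicle, scramble and antagonist samples from medium-only, carrier-only and complexed-polyU wells. Request both cytokines on all nine, and interpret the carrier only once scramble and vehicle agree in every condition.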